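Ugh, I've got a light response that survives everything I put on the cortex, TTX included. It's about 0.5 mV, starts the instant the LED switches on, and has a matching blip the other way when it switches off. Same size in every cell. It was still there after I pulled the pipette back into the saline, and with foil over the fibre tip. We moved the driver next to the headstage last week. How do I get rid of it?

That's almost certainly electrical pickup from the LED driver, since it persists without a cell and with the light blocked. Keep the pipette in saline and average a few dozen pulses after each change:

1. Move the driver back, ideally outside the Faraday cage along with the LED, so only the fibre enters. This will probably cure it.
2. Route the LED and trigger cables away from the headstage and reference wire. Keep the LED leads short, twisted and shielded, with the shield grounded at one end.
3. If it persists, suspect a ground loop. Bring the grounds to one point, power the driver separately and optically isolate the trigger.

For any remnant, or last week's data, subtract an average recorded just outside a cell with the same settings and layout.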